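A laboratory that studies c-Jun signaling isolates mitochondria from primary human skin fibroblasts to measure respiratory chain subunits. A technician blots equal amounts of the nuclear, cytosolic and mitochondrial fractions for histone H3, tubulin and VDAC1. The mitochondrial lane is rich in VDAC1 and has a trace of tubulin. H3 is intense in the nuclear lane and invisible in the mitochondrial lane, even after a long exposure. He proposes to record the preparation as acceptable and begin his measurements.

**Question 1. When can a nuclear marker give the wrong verdict on mitochondria, and does that apply here?**

It misleads when the marker also resides in the organelle. This is true of c-Jun and Jun-D in some human cells, such as HepG2, and the concern extends to primary fibroblasts. A band for either protein cannot establish nuclear contamination. Although this laboratory works on c-Jun, the technician judged his preparation with H3, a structural component of nuclear chromatin. He can read the blot at face value.

**Question 2. Should he proceed, or purify further to be safe?**

He should proceed. The intense nuclear signal shows that H3 transferred and that the antibody worked, so its absence from the mitochondrial lane is informative. VDAC1 enrichment shows that he recovered mitochondria, and the trace of tubulin indicates little cytosol. Additional spins would sacrifice sample with no demonstrated contamination to remove. His record should say that nuclear and cytosolic carryover were checked, since these antibodies do not report on endoplasmic reticulum or other organelles.

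**Question 3. How should he prepare and assess the next batch?**

He should keep the same three markers and follow the standard routine. After gentle homogenization, he sediments nuclei for 7 minutes at roughly 720 × g. He draws off the upper 70% of the liquid and collects mitochondria from it for 12 minutes at 10,000 × g. Each lane receives the same protein load, between 15 and 20 µg. Because H3 runs at about 17 kDa, he stops electrophoresis before the dye leaves the gel and preferably transfers onto a 0.2 µm membrane. He verifies strong nuclear H3, then accepts the batch if the mitochondrial lane looks like the present one. Should a definite H3 band appear there, he repeats the slow spin or disrupts the cells less forcefully.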